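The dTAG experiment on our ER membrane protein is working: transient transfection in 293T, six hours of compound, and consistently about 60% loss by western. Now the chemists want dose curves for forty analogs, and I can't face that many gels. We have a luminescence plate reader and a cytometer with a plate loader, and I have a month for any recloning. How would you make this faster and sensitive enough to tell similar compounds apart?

I'd use the cytometer with a ratiometric reporter. Fuse GFP to your dTAG construct, keeping both tags cytosolic, and add IRES-mCherry to correct for expression. Make a low-copy lentiviral pool with a moderate promoter, which fits within your month and may deepen that 60% loss if overexpression is limiting degradation.

In 96-well plates, run ten-point, threefold dilutions from 10 µM for six hours, with matched DMSO and your current compound on every plate. Duplicates take about a dozen plates. Fit median GFP/mCherry for DC50 and maximal loss, excluding any high-dose hook, and repeat on separate days. A two-hour timepoint often separates close analogs.

If cytometer time is tight, a cytosolic HiBiT tag with lytic detection reads faster. Either way, check the new reporter against your western before screening.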